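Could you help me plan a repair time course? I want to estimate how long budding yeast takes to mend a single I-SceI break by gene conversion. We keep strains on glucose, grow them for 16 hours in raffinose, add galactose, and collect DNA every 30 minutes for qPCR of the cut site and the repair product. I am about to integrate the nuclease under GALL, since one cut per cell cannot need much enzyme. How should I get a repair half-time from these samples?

Change the promoter to single-copy, full-length GAL1 first. A half-time assumes that cutting starts when you add galactose, and GALL can let cells cut and repair during the overnight culture. Although about 50-fold weaker when induced, it leaks more in raffinose, probably because it lacks one of the paired Gal4 sites needed for full Gal80 repression. Its feeble induction could also spread out cutting, making repair look slow.

1. Integrate each promoter once, driving the same fluorescent protein without a degron.
2. Measure after raffinose growth, since glucose masks the difference, and subtract reporter-free cells in matching medium.
3. Divide by the corrected, fully induced GAL1 signal, and confirm which promoter leaks less.
4. In the nuclease strain, measure cut and repaired fractions at time zero and in an uninduced culture at the last time point. Fluorescence can miss rare cuts. If those fractions are too high, shorten the raffinose growth.
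5. Then estimate repair time as the delay between half-maximal cumulative cutting and half-maximal product formation, after subtracting the starting values.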